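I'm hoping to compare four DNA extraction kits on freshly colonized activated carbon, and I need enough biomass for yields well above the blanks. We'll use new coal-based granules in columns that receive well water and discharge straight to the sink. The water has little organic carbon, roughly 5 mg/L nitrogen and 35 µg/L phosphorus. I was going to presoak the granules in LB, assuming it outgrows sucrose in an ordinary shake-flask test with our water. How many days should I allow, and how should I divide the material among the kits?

Presoak in sucrose, and allow two days for preparation and eight days of flow. LB would probably win your flask test, since minerals limit growth on sucrose in closed batches of such water. In once-through columns, however, sucrose gives about five times as many attached cells at the early peak. Choosing by flask would cost you most of the biomass your kits could have had, so make any comparison of soaks in running columns.

Shake washed, dried granules for 24 hours in sterile 5.9 g/L sucrose, using 4 mL per gram at room temperature and 150 rpm. Shake them for 24 hours more in sterile purified water. Run the columns upwards at 3.3 m/h with about two minutes' contact.

Harvest the top layers on day eight, as waiting for weeks will lose the gain. Pool and gently mix them. Obtain a reference count by sonicating 1 g wet in 10 mL water for 30 seconds, staining with SYBR Green I and using flow cytometry. Then assign equal replicate portions to the kits at random, include blanks, and compare DNA yields per dry gram.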